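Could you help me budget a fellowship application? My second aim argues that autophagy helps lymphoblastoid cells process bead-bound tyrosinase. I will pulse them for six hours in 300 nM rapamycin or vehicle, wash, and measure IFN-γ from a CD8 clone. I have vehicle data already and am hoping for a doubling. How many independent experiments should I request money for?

First, pilot beads alongside minimal peptide at matched, subsaturating responses, and budget for a decline. Evidence is narrow, but rapamycin can depress both readouts after washout, despite inducing autophagy and leaving viability, uptake and MHC-I apparently intact. Peptide bypasses processing, so your aim rests on D, the log drug/vehicle ratio for beads minus that for peptide. Request about 8(s/d)² + 2 experiments for 80% power at two-sided α = 0.05, where s is D's pilot standard deviation and d is the D you seek. Include labelled beads, since a difference explained by uptake cannot support your aim.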